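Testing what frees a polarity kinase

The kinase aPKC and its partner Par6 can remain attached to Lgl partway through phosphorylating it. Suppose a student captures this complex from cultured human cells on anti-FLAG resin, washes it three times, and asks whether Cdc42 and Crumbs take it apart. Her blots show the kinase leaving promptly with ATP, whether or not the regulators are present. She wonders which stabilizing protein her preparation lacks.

The missing component may be ADP. Catalysis leaves ADP in the kinase, and its slow departure can be the regulated step. Washing can empty the pocket, so ATP enters freely and regulators appear unnecessary.

Before seeking proteins, she should preincubate the resin with 10 µM ADP and 10 mM MgCl₂, then add 100 µM ATP with or without regulators, with no intervening wash. If preloading slows basal release and regulators restore it, the original assay concealed regulation. This evidence is indirect, so establishing faster exchange requires measuring ADP dissociation itself.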